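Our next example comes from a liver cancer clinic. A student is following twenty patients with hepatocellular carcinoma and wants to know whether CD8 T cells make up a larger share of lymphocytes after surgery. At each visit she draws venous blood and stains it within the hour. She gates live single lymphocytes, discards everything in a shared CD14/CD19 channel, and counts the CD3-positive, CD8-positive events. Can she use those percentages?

She can. Discarding CD14-positive events becomes a problem in liver tissue, liver tumours and ascites, where real CD8 T cells, including strong cytokine producers, can apparently take up CD14 from myeloid neighbours. Reports of how often vary, so with those specimens you would stain CD14 separately and check for yourself.

But look at what went into her tubes. It was fresh blood, where very few CD8 T cells carry CD14. Her gate removes monocytes and B cells at little cost. She should keep it and compare each patient's percentages before and after surgery.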